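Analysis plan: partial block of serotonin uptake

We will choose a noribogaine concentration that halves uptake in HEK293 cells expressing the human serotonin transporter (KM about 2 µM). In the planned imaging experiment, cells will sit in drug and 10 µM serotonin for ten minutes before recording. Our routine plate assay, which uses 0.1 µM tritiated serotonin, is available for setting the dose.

The routine assay alone would set the dose too high. Although noribogaine lowers Vmax without detectably moving KM, its IC50 is about threefold lower with 10 µM serotonin present before and during uptake than at 0.1 µM.

We will therefore fit four inhibition curves, at 0.1 and 10 µM serotonin, each with and without serotonin preincubation. Drug preincubation will always last ten minutes. A fall under both schedules will be reported as an uncompetitive component, and a fall only after serotonin preincubation as dependence on prior exposure. For imaging, we will use the IC50 from cells preincubated with 10 µM serotonin.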